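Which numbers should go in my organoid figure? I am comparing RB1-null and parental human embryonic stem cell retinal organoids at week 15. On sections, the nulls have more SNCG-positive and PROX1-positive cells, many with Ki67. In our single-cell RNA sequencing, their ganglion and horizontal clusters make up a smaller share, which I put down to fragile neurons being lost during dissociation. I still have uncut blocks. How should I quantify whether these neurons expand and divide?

This pattern can arise when cone precursors lacking RB1 multiply while expressing SNCG and PROX1. An antibody reports one protein, so you score them as dividing neurons. Clustering uses many genes, so it places them with cones. Your sequencing may have the direction right.

Start with those data. Filter out doublets, assign clusters using broad gene sets, and plot SNCG and PROX1 in the cycling cone cluster. Plot GAP43, ELAVL3 and ONECUT1/2 as well. They can appear there too, which is why demanding two neuronal markers is unreliable.

The decisive step is to cut new sections and put a cone marker alongside the nuclear stain, Ki67 and one neuronal marker. It must be on the counting section, because you are asking whether one cell carries both. Choose SNCG or RBPMS for ganglion cells and PROX1 or LHX1 for horizontal cells. RXRγ is a reasonable first cone marker, but some healthy ganglion cells express it. If it disqualifies parental neurons, test CRX or OTX2 and make sure your tumor cells are positive.

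Collect z-stacks and establish which nucleus owns each patch of cytoplasmic staining. Keep two tallies, each split by Ki67: candidate neurons, which lack the cone marker, and cone-like cells, which have both markers. Write down their locations. True ganglion cells are mostly basal, while the lookalikes gather apically.

Then calculate these for each antibody and genotype:

Contamination = double-positive cells / all lineage-positive cells.

Cycling fraction = Ki67-positive candidates / all candidates.

Build your figure from the least contaminated antibodies, and include counts per organoid, as tumor expansion lowers percentages by itself. Before calling any remaining Ki67-positive candidate a neuron, run a panel with VSX2, since progenitors build up too and may be PROX1-positive.

This approach has not been formally benchmarked, so show the parental controls and sequencing beside it. If neurons do decline, both blocked differentiation and earlier death remain possible.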